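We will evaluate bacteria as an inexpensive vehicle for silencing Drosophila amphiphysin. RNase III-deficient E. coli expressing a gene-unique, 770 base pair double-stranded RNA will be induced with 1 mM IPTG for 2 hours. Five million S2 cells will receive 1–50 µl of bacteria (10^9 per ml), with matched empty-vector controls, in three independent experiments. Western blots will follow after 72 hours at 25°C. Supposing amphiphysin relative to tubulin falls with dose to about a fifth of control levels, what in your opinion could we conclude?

You could conclude that the bacteria deliver functional double-stranded RNA to S2 cells and silence amphiphysin in a dose-dependent way, reaching about 80% knockdown at 72 hours. That would support their use as an inexpensive vehicle for this target.

The matched empty-vector controls account for the effects of bacterial exposure, and three independent experiments establish reproducibility. Those controls lack the long double-stranded RNA, so one might ask whether the RNA itself lowers protein levels nonspecifically. That is unlikely here. Drosophila cells lack the interferon and PKR responses that make long double-stranded RNA broadly inhibitory in mammalian cells, and RNAs of this length are standard reagents in S2 cells. A general loss of protein would also affect tubulin and would be a poor explanation for a fivefold fall in the ratio. Structurally related proteins are not at particular risk, because RNA interference recognises nucleotide sequence and your fragment is unique to the gene. Sequence-directed silencing of amphiphysin is the sound interpretation.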